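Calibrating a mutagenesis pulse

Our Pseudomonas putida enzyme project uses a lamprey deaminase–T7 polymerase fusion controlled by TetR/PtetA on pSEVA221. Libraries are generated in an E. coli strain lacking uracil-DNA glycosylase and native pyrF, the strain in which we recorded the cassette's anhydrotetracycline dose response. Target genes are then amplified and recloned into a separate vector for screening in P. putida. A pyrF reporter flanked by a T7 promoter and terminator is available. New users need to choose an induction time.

Use ordinary timed induction. Timing becomes doubtful when this cassette itself enters EM42-derived P. putida, where it can be almost fully on without inducer. Here the mutator stays in the E. coli strain in which it was characterized, and only recloned targets change hosts.

1. Start fresh reporter cultures carrying the fusion, polymerase alone or empty vector. Use the same repair background for all three, because polymerase alone can raise the mutant frequency.
2. Split each culture and give one half the full inducer dose from our existing curve. That curve applies because the host, cassette and backbone are unchanged.
3. Sample at the start and after several induction times. Wash out the inducer and allow equal outgrowth, so that new mutants can develop their phenotype.
4. Plate dilutions on uracil alone and on uracil plus 5-fluoroorotic acid. The first medium counts viable cells, while the second selects for loss of pyrF function.
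5. Divide the resistant count by the viable count, correcting each for dilution. Compare this frequency with the untreated and polymerase-only values to see what induction and the deaminase contribute.
6. Plate on rifampicin too, since resistance gives a rough indication of mutation outside the target.
7. Sequence pyrF and the region beyond the terminator, because one terminator may not contain the mutagenesis. Remember that counts from resistant clones are not population averages.
8. Choose the shortest pulse that gives enough mutants, to limit off-target damage. Reclone the library and screen as usual.

Revisit this procedure if the mutator is ever moved into P. putida. The evidence for lost control there is thin, and Tet designs vary between labs, so compare a GFP version of the exact plasmid with and without inducer against empty vector at that point.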